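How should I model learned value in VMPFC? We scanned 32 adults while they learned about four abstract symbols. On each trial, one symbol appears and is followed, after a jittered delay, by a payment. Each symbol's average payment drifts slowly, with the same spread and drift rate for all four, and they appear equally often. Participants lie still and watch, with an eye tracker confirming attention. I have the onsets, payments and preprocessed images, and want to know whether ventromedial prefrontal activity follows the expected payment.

**Best answer**

Most people would start by estimating value with a simple learning rule and entering it as a parametric modulator at symbol onset. That is the right approach here.

It can mislead when people choose between options. As the chosen option's value rises, so does their confidence that they chose correctly, and VMPFC activity correlates with that confidence too. Such tasks need a rating on every trial, competing with value in the same model.

Your participants only watch, so there is no choice for them to be confident about. The matched spread, drift and exposure also mean that richer symbols are not designed to be more predictable. You can proceed as usual.

1. Update the displayed symbol's value after each payment with V ← V + α(payment − V). With no choices to fit, set the learning rate α and the starting values in advance.
2. Build a general linear model with separate symbol and payment events, convolved with the haemodynamic response. Add your usual motion regressors and high-pass filter.
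3. Modulate the symbol event by V as it stood before that trial's payment. Modulate the payment event by the prediction error, payment − V. Mean-centre both within each run.
4. Inspect the correlations between the convolved regressors to confirm that the jitter separates expectation from outcome.
5. Average each participant's value coefficient within an independently defined VMPFC mask, and test those averages against zero with a one-sample t-test.
6. Repeat across a few plausible learning rates to check that the conclusion does not hinge on your setting.

If the coefficient is reliably positive, report that VMPFC activity tracks expected payment during passive learning.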